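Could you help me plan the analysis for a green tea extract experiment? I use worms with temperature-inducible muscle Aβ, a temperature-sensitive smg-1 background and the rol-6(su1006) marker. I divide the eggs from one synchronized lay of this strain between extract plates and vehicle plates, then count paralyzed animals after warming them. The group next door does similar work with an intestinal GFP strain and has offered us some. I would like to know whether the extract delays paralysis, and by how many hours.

A hasty result taken from one time point would misstate the effect, because a gap in percent paralyzed does not tell you the delay in hours. You need full curves, but your comparison is sound.

The Roller marker causes trouble when test and control strains carry different markers. Rollers paralyze later than intestinal GFP strains with the same Aβ construct, which can look like protection. Your eggs all come from one strain, so both groups carry the same marker. You do not need your neighbors' worms or any correction. Proceed as usual.

1. Prepare three extract plates and three vehicle plates, with over 100 worms in total per treatment. Keep the solvent concentration and bacterial food the same, and code the plates so that you score blind.
2. Grow the worms at 16°C to the third larval stage, then move all the plates to 25°C together.
3. Use a pilot to choose a first scoring time between 12 and 18 hours after the shift. Score every two hours from then on, using one definition of paralysis throughout.
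4. Plot the fraction not paralyzed against time. Read off T50, the time at which each curve crosses one half.
5. Calculate T50(extract) minus T50(vehicle) within the run. A positive value is the delay you want to report.
6. Perform the assay at least three times, and give the mean difference and its spread across runs.
7. Collect worms from parallel plates about 24 hours after the shift for an Aβ immunoblot. Sum monomer and oligomer signals over the whole lane and normalize to loading. This shows whether treated worms simply contain less Aβ.

If the delay repeats, you can report that the extract postpones paralysis in this strain.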